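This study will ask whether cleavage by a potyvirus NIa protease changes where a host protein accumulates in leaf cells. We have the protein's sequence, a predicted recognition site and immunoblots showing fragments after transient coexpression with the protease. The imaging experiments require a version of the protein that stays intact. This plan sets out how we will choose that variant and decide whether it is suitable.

**Design.** Replacing the P1 glutamine with alanine will not be assumed to protect the protein. Where P5 is also valine, that alanine may become P1′ for cleavage one residue upstream. Before cloning, we will therefore examine the proposed mutant from P8 to P3′, displacing the cut by up to two residues in either direction. Any register pairing a P4 valine with a P1′ alanine, serine, glycine or threonine will be flagged, whatever its P1. Asparagine at P6 or a basic P2 will add concern.

**Decision.** An upstream flag will lead us to substitute alanine at both P2 and P1 and repeat the scan. Without flags, the single substitution will be our first choice.

**Scoring.** Wild-type, single and double variants, tagged at each end, will be tested together against active and inactive protease. Resistance will mean no detectable fragments with either tag, because full-length protein can survive partial cleavage.

**Limits.** Support comes from one protein, with the shift inferred and double-mutant protection shown only against turnip mosaic protease. We will not assign cut positions from band sizes.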